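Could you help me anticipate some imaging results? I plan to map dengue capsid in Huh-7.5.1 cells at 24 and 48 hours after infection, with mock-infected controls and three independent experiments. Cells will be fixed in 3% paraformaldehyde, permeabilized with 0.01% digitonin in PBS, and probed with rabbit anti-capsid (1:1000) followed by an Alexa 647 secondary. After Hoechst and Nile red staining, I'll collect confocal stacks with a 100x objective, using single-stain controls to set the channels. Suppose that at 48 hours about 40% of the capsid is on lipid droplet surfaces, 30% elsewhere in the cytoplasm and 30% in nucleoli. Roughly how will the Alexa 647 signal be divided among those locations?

Let's draw the cell and follow the antibody, because we only get Alexa 647 signal where both primary and secondary can reach. Digitonin makes holes by binding cholesterol, so it opens the cholesterol-rich plasma membrane readily. That gives us the cytosol and the lipid droplet surfaces facing it, and such gentle treatment should preserve droplet-bound capsid well.

Now we come to the nucleus. Its envelope is poor in cholesterol, and an IgG of about 150 kDa is too large to diffuse through nuclear pores. Paraformaldehyde does not reliably open that barrier. Could our digitonin do it anyway? At 0.01%, or 100 μg/ml, we are toward the upper end of selective conditions, so some nuclei may leak, especially with long exposure. But recovering the true 30% would require essentially full access in nearly every cell, which is unlikely. Hoechst won't warn us, since it crosses intact membranes, and neither will the mock or single-stain controls.

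We should also ask about capsid inside virions in the ER lumen, which would be hidden too. That could trim the diffuse cytoplasmic share, but we haven't specified how much is enclosed, and it is probably a smaller distortion than losing the nucleolar pool. If we take both cytoplasmic pools as equally detectable, we are dividing 40 and 30 by a visible total of 70.

So we should expect roughly 57% of the specific signal on droplets, 43% elsewhere in the cytoplasm and little or none in nucleoli, apart from occasional leaky nuclei. Dark nucleoli would not mean capsid is absent. To see that pool, we should stain parallel coverslips after about 0.1% Triton X-100, with an antibody to fibrillarin as an access control under both conditions. We should keep digitonin for the droplets, since Triton can strip their surface proteins.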